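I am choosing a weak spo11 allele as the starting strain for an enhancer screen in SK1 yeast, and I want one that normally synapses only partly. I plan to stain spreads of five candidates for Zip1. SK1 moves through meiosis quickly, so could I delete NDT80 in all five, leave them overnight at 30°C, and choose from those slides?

Choose from NDT80 cells. In BR1919-8B, a 48-hour arrest at 18°C gives some severe hypomorphs synaptonemal complex in nearly every prophase nucleus, though they normally make it rarely. Other alleles, in people's experience, hardly budge, so the differences can mislead. The rescue isn't established for overnight SK1 cultures, but you can't assume they escape it.

Find peak synapsis with a time course, harvest all five near it at one temperature, and score Zip1 in at least 100 Red1-positive nuclei each. Its ranking accuracy hasn't been tested against arrest, but it measures unarrested synapsis, so pick your allele that way.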